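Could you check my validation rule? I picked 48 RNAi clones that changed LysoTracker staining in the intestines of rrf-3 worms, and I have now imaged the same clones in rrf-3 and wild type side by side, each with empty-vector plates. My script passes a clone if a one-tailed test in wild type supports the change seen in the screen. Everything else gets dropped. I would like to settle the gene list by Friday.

Staining reflects how deeply a gene is silenced and in which tissues, and rrf-3 alters both. Many hits will fade in wild type, but a few may flip strongly, and your script would discard them.

Test two-sided, using log2(clone/same-strain empty vector). Where the strains' confidence intervals fall on opposite sides of zero, list the clone as reversed and repeat it. Then dilute it with empty-vector bacteria in rrf-3. If the wild-type direction appears, depth is the likely cause. If not, compare intestinal with neuronal knockdown. Both explanations remain hypotheses until you check.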